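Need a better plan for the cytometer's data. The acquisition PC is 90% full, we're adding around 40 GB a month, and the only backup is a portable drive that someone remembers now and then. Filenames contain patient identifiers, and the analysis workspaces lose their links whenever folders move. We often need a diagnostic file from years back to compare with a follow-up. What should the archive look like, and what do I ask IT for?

Put the archive on an institutional server approved for patient data. Ask IT for 5 TB, expandable, which should cover a typical backlog plus years of growth at roughly 0.5 TB annually. You also want encryption, named access with logging, automatic nightly copying from the cytometer, snapshots and an off-site backup with tested restores. Agree retention with your quality manager, and keep old cases online.

Insist on a permanent network path, and file by year and accession number so nothing needs moving again. Keep each case's read-only FCS files, compensation, workspace and PDF of the gated plots together, using relative links if your software allows. The PDF will outlast software changes. Use accession numbers for new filenames, with the laboratory information system or a restricted index linking each patient's samples. Leave old names alone, since renaming breaks links and identifiers often remain in the FCS headers anyway.

This week, copy everything across with its folder structure intact, verify checksums and open several old workspaces before deleting anything. If the acquisition software uses a database, export and delete through that software. Then keep about three months locally. If the PC can't be networked, use an encrypted transfer drive as a named person's daily job. Lock up the existing portable drive until IT can wipe it.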